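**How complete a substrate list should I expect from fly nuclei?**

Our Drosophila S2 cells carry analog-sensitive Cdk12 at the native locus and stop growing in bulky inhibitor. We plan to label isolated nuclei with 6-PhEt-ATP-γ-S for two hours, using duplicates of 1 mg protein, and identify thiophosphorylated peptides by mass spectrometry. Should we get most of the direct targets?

**Best answer**

Your evidence for the line comes from switching an enzyme off, whereas this experiment needs it to accumulate product. Cells can depend utterly on an enzyme that makes too little tagged product to detect. There may be few enzyme molecules, or few targets left unmodified for them to act on.

Growth arrest therefore says little about how much thiophosphate your nuclei will incorporate. I would suspect a short list, with real targets missing. In mammalian nuclei, native levels of analog-sensitive CDK12 can miss even the RNA polymerase II C-terminal domain, probably for one of those two reasons. Extra kinase brings that substrate into view. Whether flies behave alike needs checking.

Alkylate a labeled aliquot with p-nitrobenzyl mesylate and blot for thiophosphate ester beside wild-type nuclei given analog. If the specific signal is strong and a pilot recovers known substrates, carry on. Otherwise, express additional tagged analog-sensitive Cdk12 in your knock-in, confirm the increase by immunoblot, and check that cyclin K co-precipitates. Look for clearly stronger specific labeling before you commit the full samples.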